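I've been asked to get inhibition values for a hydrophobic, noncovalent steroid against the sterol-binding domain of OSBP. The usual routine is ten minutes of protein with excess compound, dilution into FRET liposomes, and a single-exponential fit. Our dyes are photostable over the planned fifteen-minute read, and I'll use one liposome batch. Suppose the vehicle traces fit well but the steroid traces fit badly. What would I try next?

Bleaching is everyone's first suspect, but these dyes are stable for the whole run.

An exponential assumes an unchanging amount of working protein. Yet I'd be equilibrating an oily ligand in water and then suddenly offering it lipid. Ligands can redistribute after such a change, so the active fraction could grow as I record.

Aster domains preloaded with steroid show a dose-dependent lag and then speed up, probably for this reason. Their initial rates exaggerate what is only partial inhibition in either order, and giving steroid to the liposomes first nearly erases the lag. I can only suspect this for OSBP, but falling back on initial slopes could make my compound look far too strong.

So I'd look for S-shaped raw traces and compare addition orders at several doses. One set gets two minutes of steroid with liposomes, then protein. The other gets 5 µL of twentyfold protein and steroid premix into 95 µL of liposomes, with final concentrations and solvent matched. I'd read every ten seconds. If redistribution is responsible, the first set should start promptly, and I'll calculate inhibition from its background-corrected initial slopes. For lagging traces, I'll report the delay and steepest slope separately.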